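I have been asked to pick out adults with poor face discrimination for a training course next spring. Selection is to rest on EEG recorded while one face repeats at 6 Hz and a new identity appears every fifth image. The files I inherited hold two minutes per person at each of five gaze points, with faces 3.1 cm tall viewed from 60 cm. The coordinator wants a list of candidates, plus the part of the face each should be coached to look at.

Before listing anyone, I need to know what a missing response means. The face angle is 2 × arctan(3.1/120), or about 3°. That worries me. Such small faces weaken the identity response until only about one ordinary adult in seven passes at all five points. I could fill the course with people who need no training, and their chance improvement at retest would look like success. Nor can I assume that small faces made gaze irrelevant.

So my main request is for new recordings with faces a little over 7 cm tall. That reaches 6.7°, where detection plateaus. A conservative forecast for passing everywhere is p^k. With five points, a detection rate around 0.6 gives under a tenth, whereas 0.85 to 0.9 gives roughly half. Even with larger faces, then, one miss cannot qualify someone.

Coaching advice requires several points, so I will keep both eyes, below the nasion, the nose and the mouth. If we can afford only one, I will screen just below the nasion. Its advantage is tentative, and roughly 15% will still miss and need retesting elsewhere.

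I will pick oddball harmonics from the group spectrum, excluding multiples of 6 Hz. For each person and point, I will sum segments centered on them and pool occipitotemporal electrodes. My criterion is z = (target amplitude − noise mean)/noise SD above 1.64, using about 20 neighboring bins without the adjacent and two most extreme ones. I will check the base response for synchronization, although it cannot vouch for the old face size.

Only if most people pass everywhere will I look for favored points, meaning baseline-corrected amplitudes more than 2.5 scaled median absolute deviations above the person's median. Those must recur in a second recording. My candidates will be people whose responses stay weak across points and on retest, preferably with longer recordings.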